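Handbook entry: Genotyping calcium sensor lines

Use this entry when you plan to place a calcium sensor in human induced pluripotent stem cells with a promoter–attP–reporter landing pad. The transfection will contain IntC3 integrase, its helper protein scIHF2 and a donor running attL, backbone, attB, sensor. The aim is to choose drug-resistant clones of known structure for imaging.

1. Sketch three products: whole plasmid joined through attL, whole plasmid joined through attB, and an inserted backbone-free circle. The first reads promoter, attP, backbone, attB, sensor, attL, reporter. That type dominates selected, targeted clones when these proteins deliver an 11 kb antibody donor to the Expi293F SH3RF3 pad. Whether stem cells share the bias needs checking, because screening for attB alone would then lose most integrants.

2. Amplify selected pool DNA from the pad promoter into the backbone, and separately into the sensor's start. These reactions detect recombination at attL and attB, respectively. Use parental cells and an attB-only integrant as controls.

3. Measure and sequence the products, since the sensor reaction could read through backbone.

4. Type clones for every route detected, so that none is wrongly discarded. If neither appears, examine the primers, integrase activity and random insertion.

5. Confirm both junctions, internal order, backbone content and copy number, because one band cannot establish a complete insert. Freeze only clones that match one map throughout.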